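A low glucose yield from a coarse cellulose powder might suggest that it contains less cellulose. In fact, the usual hour in strong acid can leave some undissolved, probably because acid enters the dense clumps slowly. Milling and longer swelling recover more.

Whenever a measurement requires something to soak in, differences in accessibility can pass for differences in content.

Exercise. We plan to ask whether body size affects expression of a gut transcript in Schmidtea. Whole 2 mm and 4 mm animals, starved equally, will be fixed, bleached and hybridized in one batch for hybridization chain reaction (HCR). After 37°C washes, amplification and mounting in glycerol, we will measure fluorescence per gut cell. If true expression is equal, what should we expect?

Solution. The larger worm resembles the coarser powder, since its gut lies beneath more tissue. It will probably label more weakly, and we could mistake this for a decline in expression with growth.

Unlike the powder, the specimen can't be milled, and longer hybridization adds no noticeable signal. Instead, soak both groups in DEEP-Clear S1 for 30 minutes at 37°C after bleaching. This brightens cells and evens out deep labeling, perhaps by loosening the tissue. Proteinase K chiefly helps penetration alone, and is redundant with S1. Wash probes out at about 23°C to gain roughly threefold in signal, confirm specificity, and don't swap glycerol for Scale S4, which destroys the signal. Then compare cells at matched depths, using fixed imaging settings.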